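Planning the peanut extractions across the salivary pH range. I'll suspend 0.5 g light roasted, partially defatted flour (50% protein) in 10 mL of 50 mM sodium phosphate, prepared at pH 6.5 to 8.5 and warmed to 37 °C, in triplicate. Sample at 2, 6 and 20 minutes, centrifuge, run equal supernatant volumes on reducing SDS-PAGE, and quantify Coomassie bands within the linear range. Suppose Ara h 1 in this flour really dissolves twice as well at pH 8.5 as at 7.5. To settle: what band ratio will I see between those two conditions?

The band reports how much Ara h 1 dissolved at the pH the flour actually experienced, so the first question is whether your buffers hold. Phosphate has an effective pKa near 6.8 at this strength. Each tube contains 0.5 mmol, of which about 17% is in the acid form at pH 7.5 and only 2% at 8.5, where buffering is very weak.

You are adding 250 mg of protein, plus phytate and other buffering material, from flour that is naturally slightly acidic. As a rough estimate, it will release 0.04 to 0.08 mmol of protons in the alkaline tube and somewhat less in the other. That takes the nominal 8.5 down to about 7.5 to 7.8, while 7.5 slips only to about 7.2 to 7.3. Preserving the gap would require roughly tenfold less acid release. The shift happens as the flour wets, so it affects even your first sample.

Downstream, roasted, cross-linked Ara h 1 stays in the pellet or runs above the monomer, and some extract remains trapped in the solids. These losses should be similar in both tubes and largely cancel in the ratio.

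Expect a ratio of roughly 1.2 to 1.4 rather than 2, assuming solubility rises smoothly with pH, because the real gap will be only about 0.3 to 0.5 units. Measure the slurry pH at 37 °C and titrate it back to target, or use a buffer covering both points, such as 100 mM Tricine at matched ionic strength, and confirm it holds with flour present.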